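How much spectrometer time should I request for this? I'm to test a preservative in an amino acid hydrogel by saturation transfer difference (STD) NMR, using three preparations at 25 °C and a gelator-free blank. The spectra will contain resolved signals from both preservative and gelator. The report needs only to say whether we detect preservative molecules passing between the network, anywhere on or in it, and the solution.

This is a binding experiment on a self-assembling host, so I can't assume a set number of sites. Such hosts can absorb an additive into their structure. The preservative might co-assemble, stiffen the gel and lower gelator STD, probably by retarding exchange. To interpret that drop, I'd need dissolved gelator concentrations and solid-state spectra.

But the report makes no claim about displacement, location or stiffness. Whether the preservative touches a fibre's surface or spends time within it, carrying saturation back to solution answers yes. Co-assembly may well happen without changing that answer.

I'll request time for just the three gels and the blank, irradiating at 0 ppm against a 40 ppm reference. Reproducible preservative STD that is absent from the blank will be reported as detected exchange with the network.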